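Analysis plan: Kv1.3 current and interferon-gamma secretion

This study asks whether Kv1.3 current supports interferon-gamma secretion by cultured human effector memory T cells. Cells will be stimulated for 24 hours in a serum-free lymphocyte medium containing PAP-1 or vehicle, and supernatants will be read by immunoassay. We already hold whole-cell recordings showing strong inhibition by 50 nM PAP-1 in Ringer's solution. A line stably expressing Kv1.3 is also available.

The natural first choice would be to treat the cultures with 50 nM and compare them with vehicle. That risks a false negative, because a blocker can lose much of its effect within minutes of entering medium. Neither omitting serum nor adding the drug fresh rules this out. The evidence is too limited to predict the loss for our drug and medium, so dosing and interpretation will rest on our own measurement.

**Test solutions.** We will prepare 50, 150, 500 and 2,000 nM PAP-1 in three ways: fresh in Ringer's, in assay medium incubated at 37°C for 15 minutes, and in assay medium incubated with T cells for 24 hours. Each will have an identically handled vehicle control.

**Block.** We will apply these solutions to the stable line under voltage clamp, spacing depolarizations to allow recovery from inactivation. Percentage block will be calculated as 100 × (1 − current with PAP-1 / current with matched vehicle). A shortfall at 15 minutes will suggest a rapid effect of the medium, and any further decline will suggest degradation or depletion.

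**Dose selection.** The 24-hour samples will decide the doses. If 50 nM retains strong block, we will not raise it. Otherwise, the secretion series will extend to a concentration that does.

**Primary analysis.** Interferon-gamma will be divided by viable cell count and plotted against block measured in medium. A supporting role predicts that secretion falls as block increases.

**Specificity.** Raised doses, including the highest, will also be applied to a secreting line that lacks Kv1.3 but expresses related Kv1 channels. Its output should not change. We will also test a second blocker and assay another secreted product to detect general suppression.

**Reporting.** Unchanged secretion will count against a role for Kv1.3 current only if strong block is verified after full incubation. Any other null will be reported as inconclusive, regardless of its confidence interval.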